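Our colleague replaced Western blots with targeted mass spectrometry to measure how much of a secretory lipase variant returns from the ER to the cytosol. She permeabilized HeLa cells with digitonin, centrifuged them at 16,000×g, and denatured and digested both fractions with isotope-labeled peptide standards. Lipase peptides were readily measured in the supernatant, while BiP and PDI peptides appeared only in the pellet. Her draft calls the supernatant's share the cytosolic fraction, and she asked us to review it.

Small transport vesicles stay in a 16,000×g supernatant, and their cargo yields the same peptides as free protein. BiP and PDI largely remain in the ER, so their absence cannot exclude these carriers. However precise the instrument, her value is an upper bound on the free lipase extracted.

She should prepare fresh supernatant, save an aliquot, and centrifuge the rest at 100,000×g for 30 minutes at 4°C. Adding ERGIC-53 and Hsp90 peptides to the assay will show whether vesicles are gone and cytosol remains. After correcting for cell equivalents, she should divide the lipase in the final supernatant by the sum in that supernatant and both pellets.

She also needs an accessibility test before denaturation. She can immunodeplete both supernatants without adding detergent, alongside an irrelevant antibody, and measure what remains. Free lipase should be removed, while enclosed lipase stays behind.

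Vesicles could explain little of her signal or all of it. The evidence on this is qualitative and comes from one cell line, so she must measure the share herself.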